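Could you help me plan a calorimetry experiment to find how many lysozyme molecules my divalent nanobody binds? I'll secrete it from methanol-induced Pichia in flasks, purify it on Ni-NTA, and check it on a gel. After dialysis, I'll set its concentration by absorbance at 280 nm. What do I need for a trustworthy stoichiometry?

Your stoichiometry depends on that concentration. Pichia nanobodies can look clean on gels while carrying yellow pigment, which may raise the 280 nm reading. Imidazole washing leaves it behind, as do high salt and Triton X-100 in practice. After your imidazole wash, pass 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) over the resin, then 30 without detergent, and elute. This removes the color without noticeable protein loss. Binding is known to survive in one divalent fusion, so compare yours with a buffer-washed portion. Measure leftover detergent, then set your titration concentrations from the colorless, active stock.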